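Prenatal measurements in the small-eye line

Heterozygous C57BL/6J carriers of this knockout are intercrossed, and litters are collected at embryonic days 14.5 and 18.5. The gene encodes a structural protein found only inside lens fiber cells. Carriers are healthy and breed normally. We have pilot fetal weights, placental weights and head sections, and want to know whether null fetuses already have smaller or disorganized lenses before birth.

Wild-type littermates can mislead when a gene acts in the mother, uterus or placenta, as the hormone-inactivating gene Dio3 does. The whole litter may then be affected, and separate wild-type matings are needed to see it. This protein is confined to the lens and has no plausible way to change the pregnancy. Use the ordinary intercross with littermate controls.

1. Pair heterozygotes and count noon on the day of the plug as day 0.5. A consistent convention keeps collections comparable while the lens is growing quickly.

2. Choose the number of litters from the pilot variation in lens diameter and the smallest difference worth detecting. Expect about a quarter of fetuses to be null and a quarter wild type, and allow for litters lacking one or the other.

3. Collect every fetus, noting its dam, litter size and weights. Take tissue for genotype and sex, since appearance will not reliably identify either at both ages.

4. Fix and embed littermates together in the same orientation. Processing changes tissue dimensions, and shared handling keeps that from resembling a genotype effect.

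5. Code the slides, then measure diameter and score fiber organization in central sections. An off-center cut makes a normal lens look small. Average the two diameters, because both eyes belong to one animal.

6. Analyze each age separately, fitting genotype, sex and litter size with litter as a random effect. Siblings share a mother and a conception time, which makes their comparison precise.

7. Report null minus wild-type littermate with its confidence interval. Show heterozygotes separately, since one copy may have a mild effect on the lens.

8. Plot lens diameter against body weight to distinguish a small lens from a small fetus.

The littermate difference answers the question for this line, and breeding an additional control cross would use animals for little gain.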